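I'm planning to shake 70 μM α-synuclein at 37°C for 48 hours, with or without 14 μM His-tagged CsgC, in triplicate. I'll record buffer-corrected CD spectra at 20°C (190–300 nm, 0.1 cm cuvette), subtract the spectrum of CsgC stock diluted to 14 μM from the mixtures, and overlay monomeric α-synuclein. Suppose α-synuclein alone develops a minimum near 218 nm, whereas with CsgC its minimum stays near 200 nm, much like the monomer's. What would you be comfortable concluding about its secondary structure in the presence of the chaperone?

Far-UV CD interpretation was developed on clear, dilute solutions of soluble proteins. It assumes that enough light passes through, that the protein stays in the beam, and that component spectra add together.

Transmission is the weakest assumption here. At 70 μM, α-synuclein is about 1 mg/mL, giving a rough absorbance of 3 or more near 200 nm in a 0.1 cm cell, before adding CsgC or buffer. That can distort the depth and position of the minimum, so dilute about fivefold or shorten the path, and check the detector voltage. It is unlikely to disguise a β-rich sample as a disordered one, however, because the region around 218 nm transmits much better and the control shows that conversion is detectable.

Aggregating protein can also scatter light, settle or stick to the tube, leaving the soluble fraction to dominate. To reverse the reading, most of the α-synuclein would have to be hidden this way. The spectrum would then be much weaker than the monomer's, so a match in amplitude as well as shape rules out major loss.

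Subtraction assumes that CsgC has the same spectrum after shaking with α-synuclein as it has in the stock. It might change, but this similarly sized protein is present at one fifth of the concentration and supplies only roughly 15% of the peptide bonds. A plausible change could alter small features, but could hardly cancel a full β-sheet signal and create a strong coil band.

The comfortable conclusion is that α-synuclein remains predominantly disordered in the presence of CsgC, which suppresses its bulk conversion to β-sheet over these 48 hours. This does not establish that it stays monomeric or that CsgC leaves it entirely unchanged, since disordered oligomers, local structure and a small β-rich fraction could go unnoticed. Sedimentation and size-exclusion chromatography would address its assembly state.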